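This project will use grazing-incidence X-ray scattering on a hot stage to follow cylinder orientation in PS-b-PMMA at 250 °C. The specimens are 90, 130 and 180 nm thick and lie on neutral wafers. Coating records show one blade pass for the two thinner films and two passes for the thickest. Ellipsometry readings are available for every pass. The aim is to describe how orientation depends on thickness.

Pass count will be analyzed as a separate factor. A single curve against thickness would confound the two, because stacked coats can apparently microphase-separate before they merge and then retain the orientation selected early on.

1. We will check the ellipsometry for roughly additive thickness, which indicates that the lower coat survived.
2. We will predict the double coat from the 90 nm specimen. Vertical cylinders there will imply, provisionally, two vertical layers that align and join.
3. We will add a 180 nm film cast in one pass. Its contrast with the double coat is the primary comparison, and only single coats will enter the thickness curve.
4. We will compare patterns near 5, 60, 300 and 1200 seconds. Differences that fade will be classed as transient, and those that remain as likely kinetic trapping.
5. We will section quenched companion samples, since scattering alone cannot establish that individual cylinders connect. A missing seam will not count against a layering effect.

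Independent ordering of the coats has not been measured directly, so we will report that mechanism as an interpretation.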